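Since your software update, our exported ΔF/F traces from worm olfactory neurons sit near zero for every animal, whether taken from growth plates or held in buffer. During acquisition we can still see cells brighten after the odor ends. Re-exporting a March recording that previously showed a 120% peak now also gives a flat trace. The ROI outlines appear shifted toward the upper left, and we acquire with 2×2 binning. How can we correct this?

The likeliest cause is that the update applies ROI coordinates at the wrong scale for binned images, so the export measures background. Halving coordinates that are already binned would move them toward the upper left. The flat March export points to analysis, and your raw recordings should be intact.

1. Back up the raw movies, ROI files and earlier exports, and avoid saving over the original ROIs.

2. In a copy of the March recording, draw a new ROI directly on the cell and export with the original baseline and background settings. If the peak returns to about 120%, the problem is in how saved ROIs are loaded.

3. Compare the centers of a few shifted outlines with their cells. A cell at (200, 160) with an outline at (100, 80) confirms a scaling error. The same displacement everywhere suggests a crop or origin offset instead.

4. For a scaling error, check that the recording is read as 2×2 binned, with the correct image dimensions. If that doesn't fix it, redraw the ROIs or double their positions and sizes. For an offset, shift them all by the measured amount. Correct the background ROIs too.

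5. If a newly drawn ROI also exports flat, inspect its raw mean intensity. Values at background level mean the exporter is still sampling the wrong place. If raw intensity rises but ΔF/F doesn't, check whether the baseline window or background settings were reset.

6. Once the March trace matches its original, re-export everything processed since the update, checking the overlays as you go.

If you can't get a match, use the previous version or measure the raw movies in Fiji with Multi Measure in the ROI Manager. Subtract background, then calculate (F − F0)/F0 with your usual baseline window. You can keep acquiring at 2×2. For a bug report, include both version numbers, the March movie, its ROI file and a screenshot of the shift.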